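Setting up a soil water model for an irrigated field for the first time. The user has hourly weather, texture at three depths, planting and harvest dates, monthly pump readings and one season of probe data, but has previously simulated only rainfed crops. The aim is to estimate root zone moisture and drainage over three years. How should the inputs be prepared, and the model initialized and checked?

Set it up as you would a rainfed run, but add the pumped water as dated irrigation events. Keep automatic irrigation off, since ideal scheduling tends to understate drainage. A familiar daily bucket model will do for freely draining soil, while HYDRUS-1D or SWAP is better with strong layering or a water table within about 2 m of the roots.

- Convert pump volumes to depths (1 mm is 10 m³ per hectare). Subtract conveyance and spray losses, typically 5 to 15% for sprinklers, and any runoff. Don't apply an overall efficiency, which would remove the drainage you want to estimate.
- Split each month's total into events, using probe jumps for dates where available and the grower's usual interval elsewhere. Typical doses are 15 to 30 mm for sprinklers and 60 to 100 mm for furrows. Spreading water evenly distorts evaporation and drainage, and can leave the modelled topsoil too dry on average. That offset may not appear in every model, so compare mean moisture under two plausible schedules with the same total before blaming soil parameters.
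- Fill weather gaps, calculate FAO-56 reference evapotranspiration, and build canopy and root growth from the crop dates, including fallow periods.
- Estimate hydraulic properties for the three layers with Rosetta. Extend the profile to about 2 m, with free drainage unless groundwater is shallow.

Start at field capacity and repeat the first year, irrigation included, until year-end storage changes by only a few millimetres. Then run all three years continuously.

Before calibrating, confirm that the water balance closes and that irrigation in the output matches your monthly inputs. Tune only two or three parameters, such as field capacity and rooting depth, on the first part of the probe season, and test on the rest. Readings two days after a thorough wetting give a good field capacity estimate, and an RMSE around 0.03 m³/m³ is respectable.

Matching moisture doesn't prove the drainage is right. Report it as a range from reruns with irrigation and evapotranspiration each varied by 10%, and with fewer, larger events.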